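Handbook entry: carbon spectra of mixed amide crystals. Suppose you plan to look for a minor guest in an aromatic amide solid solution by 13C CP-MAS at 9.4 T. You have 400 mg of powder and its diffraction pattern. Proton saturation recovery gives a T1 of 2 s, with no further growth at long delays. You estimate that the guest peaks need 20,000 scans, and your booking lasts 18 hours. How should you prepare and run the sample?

1. Look at the proton T1 first, because it sets the time per scan. When it reaches hundreds or thousands of seconds, weak carbon signals can take months to collect. That is when dry ball-milling a spare portion with a little anhydrous CuCl2 is worth trying, on thin evidence from benzamide:nicotinamide. Your T1 is 2 s, and the long delays show no slower fraction, so that problem is absent.

2. Pack the powder as it is. Treatment would contaminate it with copper and could change its polymorph, for a time saving you do not need.

3. Set the recycle delay to 1.3 times the proton T1, which is 2.6 s. This gives about the best signal-to-noise ratio for the time spent. The proton value applies because cross-polarization draws its signal from the protons.

4. Check the duration against the booking. Collecting 20,000 scans at 2.6 s takes about 14.5 hours, which leaves time for tuning and referencing.

5. Start the ordinary CP-MAS acquisition on the untreated sample.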